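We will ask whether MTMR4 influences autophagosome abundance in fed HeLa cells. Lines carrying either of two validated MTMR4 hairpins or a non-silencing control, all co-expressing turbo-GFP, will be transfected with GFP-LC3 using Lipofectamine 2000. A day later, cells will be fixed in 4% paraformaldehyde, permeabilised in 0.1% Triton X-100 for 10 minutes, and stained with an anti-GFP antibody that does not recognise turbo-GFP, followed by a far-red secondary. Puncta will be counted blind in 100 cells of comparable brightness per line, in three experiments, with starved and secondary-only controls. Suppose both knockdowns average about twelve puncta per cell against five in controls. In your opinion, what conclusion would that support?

The result depends on whether the puncta represent autophagic structures, since transiently expressed GFP-LC3 can aggregate, and transfection or detergent treatment can add spots. To explain a rise from five to twelve, though, such artefacts would have to be much more frequent in both knockdown lines than in the control. Aggregation depends strongly on expression level, and cells of comparable brightness are being compared. All lines receive the same lipid reagent, fixation and permeabilisation, so spots from those steps should contribute a similar background, which would not create the seven extra puncta.

The staining is also well controlled. Turbo-GFP is present in every line, is not recognised by the antibody and is spectrally separate from the far-red signal. The secondary-only sample checks for nonspecific spots, and starvation shows whether the reporter responds as it should. Blind counting limits scoring bias, while agreement between two validated hairpins makes an off-target effect unlikely. Reporter artefacts are therefore an improbable explanation for the difference.

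Provided the increase is consistent across the three experiments, the result supports the conclusion that MTMR4 depletion raises autophagosome abundance in fed HeLa cells, by about 2.4-fold as measured by GFP-LC3 puncta. Whether that arises through faster formation or slower clearance is a separate question. On the question asked, MTMR4 normally helps keep autophagosome numbers low under fed conditions.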